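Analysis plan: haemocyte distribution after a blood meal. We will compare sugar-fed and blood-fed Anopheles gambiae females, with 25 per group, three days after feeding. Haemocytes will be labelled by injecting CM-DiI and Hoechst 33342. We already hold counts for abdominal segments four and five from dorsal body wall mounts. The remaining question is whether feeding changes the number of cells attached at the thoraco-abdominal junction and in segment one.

The primary outcome will be the number of labelled cells seen through the dorsal cuticle before any cutting. Our existing mounts are unsuitable this far forward because dissection tears flight muscle, which then takes up CM-DiI and conceals neighbouring haemocytes.

Injected females will be held alive for 20 minutes at 27°C, chilled and restrained dorsal side up, with wings aside and no pressure on the thorax. An observer will count promptly within predefined anatomical boundaries, confirming nuclei where visible. We will report the difference between group means with its confidence interval, treating each mosquito as one replicate.

A subset from each diet will then be dissected and recounted. For each animal, we will calculate the intact count minus the dissected count and note any newly fluorescent fibres. These recounts will serve only to assess the preparation and will stay out of the diet comparison.

Deep cells and those under dark cuticle may still be missed, so we will check that visibility is comparable between diets before interpreting any difference.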